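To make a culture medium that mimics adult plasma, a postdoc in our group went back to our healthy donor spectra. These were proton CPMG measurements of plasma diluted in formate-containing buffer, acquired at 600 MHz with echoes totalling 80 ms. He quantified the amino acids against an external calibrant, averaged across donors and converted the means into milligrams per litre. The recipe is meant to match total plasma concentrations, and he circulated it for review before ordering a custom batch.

Hold the order, because this recipe probably undersupplies several amino acids. The CPMG filter removes signal from molecules bound to plasma protein. Phenylalanine can appear a third too low and lysine as much as half, while others barely change. Scaling up the whole mixture would therefore leave its proportions wrong.

Each ingredient needs its own factor, and the donor spectra can supply it. Rapid exchange with protein broadens a line in step with its loss of area.

Keep the externally calibrated values, adjusted for dilution, as the visible concentrations. Then acquire well-shimmed spectra of the amino acids and formate without protein, using the same buffer, temperature and apodization. In these standards and in each donor spectrum, fit the half-height width of formate and of one resolved line per amino acid. Separate multiplets into their components and inspect every fit, since a tenth of a hertz changes a factor by about 0.06.

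For each donor, subtract the standard's formate width from the sample's. Formate stays unbound, so this difference measures shimming. Subtract both that difference and the amino acid's protein-free width from its width in plasma. The remainder is its excess width in Hz, and a clearly negative value points to a bad fit or reference. Now apply:

Total = Visible × (0.567 × excess width + 0.9984).

Only then average across donors and convert to masses. An excess of 0.80 Hz, for example, would call for about 45% more of that ingredient. The factor already covers the T₂ loss, so do not correct for it again. It does not compensate for a short relaxation delay.

Some ingredients need another assay. Tryptophan may bind so strongly that its peaks disappear, and slow exchange or unresolved overlap also defeats the calculation. Leucine, isoleucine and valine may be undercorrected because they remain mobile when bound.

The equation was calibrated on just one spectrometer, at the settings used here. Before ordering, test it on certified reference plasma, aiming for agreement within about 10%, and record the recipe's targets as linewidth-corrected estimates.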